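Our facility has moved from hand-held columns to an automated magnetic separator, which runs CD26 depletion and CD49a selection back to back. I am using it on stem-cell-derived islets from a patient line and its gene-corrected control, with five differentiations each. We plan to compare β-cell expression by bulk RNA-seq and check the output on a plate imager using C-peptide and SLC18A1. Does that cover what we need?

Change the imager panel to C-peptide and somatostatin. Automation uses the same surface markers, so δ cells can still end up in your product, possibly as a sixth or so of it. SLC18A1 will not identify them, and unequal δ content could masquerade as an effect of the mutation within β cells. This does not happen in every lab's hands, so measure both lines.

1. Seed each output sparsely, include DAPI, and image at least 500 cells.
2. Have the software report C-peptide-only, somatostatin-only, dual-positive and unstained cells as fractions of all nuclei. The first two estimate β purity and δ carryover.
3. Collect all three separator outputs for INS, GCG and SST qPCR. Maximal SST in the CD49a+ output supports co-purification.
4. Compare δ fractions between genotypes, adding them to your model if replication supports it.
5. Localize important hits by co-staining with each hormone marker.

Keep SLC18A1, together with glucagon, for an extra well if many cells remain unstained or GCG is high.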